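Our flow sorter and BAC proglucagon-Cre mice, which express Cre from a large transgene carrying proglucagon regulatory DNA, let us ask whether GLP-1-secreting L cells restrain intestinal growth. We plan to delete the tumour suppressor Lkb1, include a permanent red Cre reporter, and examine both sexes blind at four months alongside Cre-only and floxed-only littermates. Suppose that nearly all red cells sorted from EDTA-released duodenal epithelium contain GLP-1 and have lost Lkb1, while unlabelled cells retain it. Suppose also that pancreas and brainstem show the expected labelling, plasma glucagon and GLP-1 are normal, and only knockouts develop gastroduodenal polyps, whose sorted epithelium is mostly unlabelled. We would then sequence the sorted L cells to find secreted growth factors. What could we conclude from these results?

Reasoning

The polyps would show that deleting Lkb1 somewhere in the Cre lineage causes overgrowth. Your littermate controls make the transgene or floxed allele alone an unlikely cause. Attributing the effect to L cells, however, depends on knowing where else Cre has acted.

Pancreas and brainstem are the obvious alternatives. Normal glucagon and GLP-1 argue against excess proglucagon products, including the intestinal growth factor GLP-2, which is released alongside GLP-1. A circulating or neural signal would also more naturally produce diffuse growth than focal polyps. Another possibility is that ordinary epithelial cells delete Lkb1 without activating the reporter, but your unlabelled cells retain the gene, which argues against that.

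The sort itself leaves a larger gap. EDTA releases epithelium and leaves fibroblasts and smooth muscle behind, so finding that nearly all red cells contain GLP-1 says nothing about those tissues. A BAC transgene can be active in unexpected cells, and even brief expression in an embryonic mesenchymal precursor would leave its descendants permanently deleted. Lkb1 loss in gut mesenchyme is sufficient to cause Peutz-Jeghers-type polyps in mice, particularly around the stomach and pylorus, with genetically normal epithelium growing over mutant stroma. That would give exactly your mostly unlabelled polyp epithelium. The location also fits L cells poorly, since they are much more abundant in the ileum and colon. Sequencing would not resolve this, because L cells lacking Lkb1 would probably alter some secreted factors whether or not they caused the polyps.

You could conclude that the epithelial overgrowth is probably driven by another cell population, but not that L cells restrain growth. I think unnoticed stromal deletion is the likelier explanation, though it remains unproven. Before sequencing, examine full-thickness sections of polyps and Cre-only gut for red cells that stain for smooth muscle actin or PDGFR alpha, and test the tissue left after EDTA for the deleted allele in sorted stromal cells. If the polyps contain red, deleted stroma, make that your next target.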